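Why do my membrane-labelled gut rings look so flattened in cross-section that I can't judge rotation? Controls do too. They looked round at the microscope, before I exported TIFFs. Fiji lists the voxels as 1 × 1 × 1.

Your export has almost certainly dropped the spatial calibration. A voxel size of 1 × 1 × 1 means Fiji is treating the distance between slices as equal to one pixel's width. If your pixels were really 0.1 µm and your z step 0.5 µm, for example, a round gut would appear squashed fivefold along z, in controls and mutants alike.

The easiest fix is to open the original microscope file through Bio-Formats, which usually reads the calibration for you. Otherwise, find the pixel size and z step in the acquisition software, open Image > Properties on the TIFF, set the unit to microns, and enter the pixel width, pixel height and voxel depth. Use the step between slices for depth, not the optical section thickness. While there, check that the numbers of channels, slices and frames are right, since exports can scramble those too.

Then regenerate the cross-sections with Orthogonal Views or Reslice, leaving "Avoid interpolation" unticked so that Reslice accounts for the spacing. The rings should look round again. Save with Fiji's own Save As > Tiff to retain the calibration. A short macro can correct the whole batch, provided the files share the same objective, zoom, binning and z step.

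If the metadata are gone, image a stage micrometer with the same settings to recover pixel size, and take the z step from your saved protocol or notes. Avoid adjusting the depth until the rings simply look round, because that would hide real shape differences and bias your angles.

Any mild flattening left afterwards may come from slicing obliquely through the gut or from coverslip pressure. Reslice perpendicular to the gut's long axis first, and consider a thicker pad or spacers only if the whole embryo looks compressed. You should not need to image again, but do repeat any angle or distance measurements made on the uncalibrated cross-sections, since unequal scaling distorts both.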